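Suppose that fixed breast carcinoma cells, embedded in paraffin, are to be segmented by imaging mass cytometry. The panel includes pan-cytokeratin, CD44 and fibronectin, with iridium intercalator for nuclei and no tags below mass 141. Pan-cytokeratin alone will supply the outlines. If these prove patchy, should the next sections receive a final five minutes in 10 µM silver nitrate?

Channel crowding is no obstacle, since silver's masses, 107 and 109, lie far below every tag. The real change is that a new reagent would be laid over an existing stain. Reagents with quite separate signals can still precipitate together, so an addition meant to improve one image can spoil another.

In this case, better outlines could come at the price of spurious nuclei, which would split cells and raise the count.

Silver nitrate used after iridium intercalator can leave flakes of both metals even at this concentration, for reasons still unknown. It should stay off these sections, and the patchiness should be repaired with the other channels. Scale pan-cytokeratin, CD44 and fibronectin individually as (intensity − low)/(high − low), taking the 0.5th and 99.5th percentiles as low and high. Clip to between zero and one, average those that stain well, and segment using that composite together with iridium.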